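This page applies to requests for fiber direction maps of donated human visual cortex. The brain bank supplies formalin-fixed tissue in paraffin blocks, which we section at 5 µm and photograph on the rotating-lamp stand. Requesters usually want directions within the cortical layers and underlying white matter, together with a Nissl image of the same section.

1. Dry slides below the wax's melting point, as a precaution.
2. **Scan before removing the paraffin.** Xylene leaves white matter measurable but reduces cortical scattering signals to noise.
3. Set one exposure on the waxed section, because stained-slide settings may saturate.
4. Confirm coherent directions in the cortex itself, since good white matter cannot vouch for it.
5. Dewax and Nissl-stain last, because staining recovers cortical orientations only partly.
6. For each new project, also scan a dewaxed adjacent section, since the wax advantage rests on little evidence.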